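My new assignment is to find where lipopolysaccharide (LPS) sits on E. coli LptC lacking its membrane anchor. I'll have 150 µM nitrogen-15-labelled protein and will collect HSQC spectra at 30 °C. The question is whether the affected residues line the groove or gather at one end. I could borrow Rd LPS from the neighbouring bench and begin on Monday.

Borrowing is tempting, but Rd is rough LPS, and rough material can look like a non-binder even in detergent. Smooth LPS moves soluble LptC's peaks by small, mappable amounts at 0.8 mg/mL. Getting laboratory-purified O157:H7 LPS is therefore my first task.

Is that certain to succeed? No. It works for this protein, but I can't assume another serotype or a commercial bottle will behave alike. Nor is it established that smooth beats rough with everything else held equal. It's a sound first attempt, and unchanged spectra would send me to a second assay.

I'll use 50 mM sodium phosphate, 150 mM NaCl, pH 8, with a parallel tube receiving only buffer. After the baseline comes 0.1 mg/mL, and before each increase I'll divide peak heights by baseline heights. Widespread disappearance occurs in some sugar- and membrane-binding proteins, and wouldn't let me distinguish groove from end.

If the heights stay steady, I'll proceed to 0.8 mg/mL and colour the structure by shifts beyond two standard deviations, even ones as slight as 0.02 ppm.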